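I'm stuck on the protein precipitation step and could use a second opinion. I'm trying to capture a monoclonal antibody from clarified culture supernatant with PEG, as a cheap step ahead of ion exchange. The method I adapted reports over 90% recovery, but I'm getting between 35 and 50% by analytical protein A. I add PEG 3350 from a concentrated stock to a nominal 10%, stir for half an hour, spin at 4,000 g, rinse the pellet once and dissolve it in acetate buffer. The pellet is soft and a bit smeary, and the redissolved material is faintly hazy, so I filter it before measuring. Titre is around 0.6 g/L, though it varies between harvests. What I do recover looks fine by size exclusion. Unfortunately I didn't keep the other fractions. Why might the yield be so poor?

My best bet is that much of the antibody never precipitates. PEG leaves a roughly fixed concentration in solution, so low titres suffer most. If 0.3 g/L stays soluble, you lose 6% of a 5 g/L feed but half of yours, even before the stock dilutes it. Check the titre and pH in the original method, and whether your better yields came from richer harvests.

The next suspect is the pellet handling. A soft pellet at 4,000 g is easily poured off, and a rinse without PEG will dissolve it. Spin at 10,000 g or more for 20 to 30 minutes, pipette off the liquid, and rinse with buffer containing the full PEG concentration. Third, the haze may be undissolved antibody that you then filter out, which size exclusion would never show. Allow more acetate, at around pH 5, and at least an hour of gentle mixing, then spin and use a low-binding filter. Haze that persists may just be DNA and host proteins.

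One small run with every fraction kept will tell these apart. Record volumes and assay the feed, supernatant, rinse, and redissolved pellet before and after filtering, using a spin to clarify the unfiltered sample. Spin some supernatant again at full speed too. Antibody that stays up is soluble, while any that comes down was missed by your spin. Dilute the PEG-rich samples before injection, and spike one with known antibody to check the assay.

Alongside that, screen 1 mL portions at 10, 12, 14 and 16% PEG, at pH 7 and 8, since solubility usually falls towards the antibody's pI. Calculate PEG on the final volume, hold for an hour at a fixed temperature, and take the lowest level that gives good recovery, because more brings down impurities. Set the pH for every harvest, as it drifts when carbon dioxide escapes.

If recovery is still poor, try PEG 6000 or concentrate the feed five to tenfold by ultrafiltration first.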